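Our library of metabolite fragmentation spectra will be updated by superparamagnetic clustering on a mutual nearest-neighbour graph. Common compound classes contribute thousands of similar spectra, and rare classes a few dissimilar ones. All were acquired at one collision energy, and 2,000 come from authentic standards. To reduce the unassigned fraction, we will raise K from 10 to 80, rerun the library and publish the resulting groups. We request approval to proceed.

Review: I would add one check before approving. The update is aimed at the leftovers, yet it replaces the answer for every entry. A more permissive rule applied across a collection of uneven density can help its thin regions at the expense of its crowded ones.

Here the common classes stand to gain many edges. If their groups deteriorate, the library will look more complete while becoming less reliable for the compounds people search most. Any fall in accuracy would naturally be put down to the odd spectra just admitted.

Protein sequences give reason to suspect this. When they are reclustered at much larger K, the bulk of the extra errors can fall on sequences that already had clusters, probably because new links bridge families, whereas newcomers are mostly assigned well. I can't say that spectra will follow suit.

Keep the K=10 output, and use the standards to score spectra assigned in both runs, newly assigned, and no longer assigned. If the first set holds steady, few drop out and the additions are accurate, publish. If it worsens, start at K=2, freeze the leaf clusters and represent each by the spectrum with the smallest summed distance to its fellows. Cluster these with the unassigned spectra at 6, then 20, then 80, preserving earlier assignments, and rescore the standards before release.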